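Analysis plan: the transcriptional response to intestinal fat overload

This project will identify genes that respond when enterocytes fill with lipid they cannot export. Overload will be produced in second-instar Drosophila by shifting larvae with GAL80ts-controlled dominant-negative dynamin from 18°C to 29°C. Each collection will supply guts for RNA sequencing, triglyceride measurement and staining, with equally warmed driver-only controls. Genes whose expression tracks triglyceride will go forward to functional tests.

The primary contrast will use guts collected 6 hours after the shift. Retention under dynamin inhibition is temporary and has largely receded by 24 hours, possibly because absorption also declines. Day-long induction could therefore give us candidates from guts that are no longer overloaded. As the peak is not precisely established, a Nile red series at 0, 3, 6, 9, 12 and 24 hours may revise the collection to the earliest time resembling lipophorin knockdown. Sibling guts must show loading before we sequence, and late samples will be analysed separately.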